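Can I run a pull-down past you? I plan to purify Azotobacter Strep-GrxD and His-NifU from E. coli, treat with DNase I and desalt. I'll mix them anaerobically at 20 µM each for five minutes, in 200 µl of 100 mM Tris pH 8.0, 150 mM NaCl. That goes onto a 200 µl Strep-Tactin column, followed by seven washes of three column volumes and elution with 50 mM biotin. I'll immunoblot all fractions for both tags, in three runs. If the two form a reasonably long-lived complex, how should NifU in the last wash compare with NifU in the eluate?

You're loading 4 nmol of each protein, which for a small glutaredoxin is roughly 50 to 60 µg, comfortably within the capacity of 200 µl of Strep-Tactin. GrxD should therefore stay on the column along with any NifU it holds, while free NifU appears in the flowthrough and early washes.

Could leftover free NifU carry through and blur the comparison? Seven washes of three column volumes make 21 column volumes, or 4.2 ml, and unbound protein should be mostly gone after the first two or three. That much washing would strip a rapidly dissociating partner, but a complex that lasts through the washes will shed only a little into each. Biotin then releases GrxD and its remaining NifU together, so the signal rises again instead of continuing to fade.

With comparable shares of each fraction on the blot, NifU should be faint or undetectable in the last wash and clearly stronger in the eluate, where it will coincide with the Strep-GrxD peak.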